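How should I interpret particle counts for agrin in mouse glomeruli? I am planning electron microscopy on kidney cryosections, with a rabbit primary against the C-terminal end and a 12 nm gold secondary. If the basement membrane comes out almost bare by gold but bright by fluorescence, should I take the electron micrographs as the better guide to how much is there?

Particle counts come from detection efficiency as well as protein abundance. In mouse glomerular basement membrane, your antibody pairing gives very little gold even though agrin shows up readily by fluorescence, so a nearly bare membrane doesn't mean little agrin.

Add a bridging layer. Block with IgG-free bovine serum albumin, avoiding goat serum, and apply your primary. Follow with unlabeled goat anti-rabbit IgG and then 12 nm anti-goat gold, washing between reagents. There is no firm figure for the improvement, but it makes agrin's two layers visible. Order those two reagents for your run.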